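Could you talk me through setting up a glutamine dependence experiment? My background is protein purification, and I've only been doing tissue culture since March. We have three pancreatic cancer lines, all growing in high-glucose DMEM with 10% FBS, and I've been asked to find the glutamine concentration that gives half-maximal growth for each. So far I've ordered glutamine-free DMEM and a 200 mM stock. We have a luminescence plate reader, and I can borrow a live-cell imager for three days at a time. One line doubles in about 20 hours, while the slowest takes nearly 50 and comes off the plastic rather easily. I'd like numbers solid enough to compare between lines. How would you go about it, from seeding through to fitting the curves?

I'd image for 72 hours and fit growth rates, since endpoint signals are biased by doubling time.

1. Order dialysed FBS, because ordinary serum contributes glutamine. Use 10%, keeping glucose and pyruvate constant.
2. Seed 96-well plates with about 2,000 fast or 5,000 slow cells per well. Coat with poly-D-lysine for all lines, and fill edge wells with PBS.
3. Next day, rinse once gently with glutamine-free medium. Add nine twofold dilutions from 4 mM, plus zero, in triplicate.
4. Image every four hours, replacing half the medium daily to limit depletion.
5. Fit log confluence against time below 70% confluence, then fit those slopes against concentration with a four-parameter logistic.
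6. Report the concentration giving half the maximal rate, with confidence intervals from three independent runs.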